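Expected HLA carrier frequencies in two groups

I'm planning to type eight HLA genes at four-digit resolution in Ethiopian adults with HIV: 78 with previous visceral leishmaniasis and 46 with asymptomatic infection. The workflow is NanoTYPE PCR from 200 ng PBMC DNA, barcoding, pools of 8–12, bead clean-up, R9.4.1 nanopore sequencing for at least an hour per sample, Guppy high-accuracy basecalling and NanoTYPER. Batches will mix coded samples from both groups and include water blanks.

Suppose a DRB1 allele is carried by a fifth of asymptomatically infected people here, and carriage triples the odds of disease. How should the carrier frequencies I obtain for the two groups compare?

A DRB1 molecule of genomic DNA begins this workflow inside a blood cell, carrying the sequence inherited at conception. HIV and leishmaniasis may change which cells circulate and how much HLA they express, and waiting before PBMC isolation may stress or kill some of them. None of this rewrites the allele. CD4 depletion would matter only if too little amplifiable DNA remained, and 200 ng represents roughly 30,000 diploid genomes.

After extraction, the molecule is repeatedly melted and copied alongside its partner allele. Breakage or a primer mismatch could leave it underrepresented, making a heterozygote look homozygous. That deserves some thought in a diverse Ethiopian population, but dropout would have to be frequent or concentrated in one group to erase the expected difference. Even missing a tenth of carriers in both groups would lower the odds ratio only to about 2.9.

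The copies are then barcoded, pooled, held on beads and drawn through pores, remaining stable through ordinary waits and transfers. R9.4.1 pores misread individual molecules, particularly at homopolymers, but typing rests on many reads, and an hour per sample should normally supply ample depth for four-digit calls. Mixed batches keep residual errors from tracking disease status. The sequence measured therefore still represents the inherited genotype.

Carriage of one fifth corresponds to odds of 0.25. Because the odds ratio is symmetrical, carriage odds among people with previous disease are 0.75, giving a frequency of 0.75/1.75. The expected result is about 43% carriers in the visceral leishmaniasis group, or 33 to 34 of 78, against 20% in the asymptomatic group, or about 9 of 46. Carriage should thus be a little over twice as common, with a gap of about 23 percentage points and a sampling standard error of roughly eight points.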